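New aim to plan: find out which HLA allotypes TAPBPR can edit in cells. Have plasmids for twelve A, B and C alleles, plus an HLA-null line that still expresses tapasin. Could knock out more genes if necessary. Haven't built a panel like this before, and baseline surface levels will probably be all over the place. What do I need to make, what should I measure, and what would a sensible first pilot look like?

I'd start by adding soluble TAPBPR to cells expressing single alleles and measuring fluorescent peptide loading. That needs no further knockouts, and keeping tapasin helps maintain surface HLA.

- I need purified TAPBPR ectodomain, the TN5 binding mutant, and a labelled binder and nonbinding control peptide per allele, with the dye away from anchor positions.
- My pilot would use A\*02:01 or A\*68:02 as a positive, one B and one C as likely weak responders, and empty vector. Transient transfection with a fluorescent marker will do.
- At 48 hours, I'd add 100 nM or 1 µM TAPBPR for 15 minutes at 37°C, then 10, 100 or 1,000 nM peptide for 15 to 60 minutes, wash and run flow. Controls are peptide alone, TN5 and excess unlabelled competitor.
- To handle uneven baselines, I'd stain parallel wells with W6/32 and report both fold enhancement over peptide alone and background-subtracted loading per unit of HLA.

A negative only counts if the peptide demonstrably binds that allele, so I'll check loading at high concentration. Once the positive works in three runs, I'll make stable pools of all twelve.

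Testing editing inside the cell would come next, using TAPBPR knockout and add-back with immunopeptidomics on a few alleles. I'd only remove tapasin if it seemed to mask an effect. In that background, surface HLA rescue by overexpressed full-length TAPBPR needn't mean editing: even the editing-defective TN6 mutant can restore A\*02:01, probably by chaperoning nascent molecules. For a closer proxy, I'd send the luminal domain to the surface on an HLA-G transmembrane domain, checking for each allele that wild type rescues and TN6 doesn't.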